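How often does "not detected" just mean that some other step failed? I've come across two examples this week.

Antibody staining finds the copper transporter ATP7A in patients' fibroblasts chiefly when it is packed into the Golgi compartment. Dispersed variants fade into the background and look destroyed, though a blot shows a normal amount.

Young brain organoids have an enzyme that turns one thyroid hormone into another, yet their medium can show no product. Perhaps the cells retain or degrade it, since disrupted tissue reveals the conversion. Each method needs a molecule to reach the right place, and undercounts when it doesn't.

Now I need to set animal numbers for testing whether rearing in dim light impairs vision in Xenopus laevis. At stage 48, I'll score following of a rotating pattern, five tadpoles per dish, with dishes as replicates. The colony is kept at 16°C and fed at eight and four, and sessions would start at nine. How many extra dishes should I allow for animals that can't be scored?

Before choosing a number, I should ask why they can't be scored. My readout has its own intermediate step, and will drop sighted animals that don't complete it. Swimming makes vision observable, as packing does the transporter and release does the hormone. An hour after breakfast, many tadpoles will probably be idle, going by keepers' experience. Calling them failures understates vision, and excluding them shrinks my sample. Extra dishes would replace the numbers, but wouldn't remove the bias if the groups differed in idleness.

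I can't bypass swimming the way a blot bypasses location, so the schedule has to change first. Both groups will finish eating 24 hours before their session and go into clean medium, missing the afternoon and morning feeds. Food returns once testing ends. Since the size of the benefit is unknown, I'll pilot this, check their health and measure the scorable fraction. Then I'll divide the number of scorable animals I need by that fraction, and round up to whole dishes.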